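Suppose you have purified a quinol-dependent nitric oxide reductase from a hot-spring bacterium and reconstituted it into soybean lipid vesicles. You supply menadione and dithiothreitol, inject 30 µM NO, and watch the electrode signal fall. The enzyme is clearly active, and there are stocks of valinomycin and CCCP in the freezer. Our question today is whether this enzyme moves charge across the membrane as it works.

Most people would add valinomycin, then CCCP, and look for acceleration as the opposing gradient collapses. But valinomycin can inhibit this kind of enzyme directly. Lose a third of the activity, and a real 1.5-fold stimulation vanishes. CCCP cannot rescue it, because the valinomycin is still there.

The evidence comes from one enzyme, so test yours in detergent, where no gradient forms. Assay each ionophore, both together, and solvent, using your working concentrations and donor. Choose a protonophore that leaves the rate unchanged, trying about 10 µM CCCP first, and use it alone on fresh vesicles.

Run separate coupled and uncoupled traces to exhaustion. Divide the uncoupled slope by the coupled slope at the same low NO concentration, around 5–10 µM. At your starting 30 µM, substrate inhibition may preferentially slow the uncoupled sample.

A reproducible ratio near 2 supports electrogenicity, provided a second donor system agrees and a non-electrogenic reductase shows no stimulation. It does not prove pumping. If the ratio stays near 1, measure membrane potential directly.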